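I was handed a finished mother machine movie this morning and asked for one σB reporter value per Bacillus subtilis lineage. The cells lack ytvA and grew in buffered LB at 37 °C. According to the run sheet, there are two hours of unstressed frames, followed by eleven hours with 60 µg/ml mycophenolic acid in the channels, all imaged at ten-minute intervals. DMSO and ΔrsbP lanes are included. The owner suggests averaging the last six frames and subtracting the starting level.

I will use the last six frames, just as suggested. An endpoint average misleads when the movie stops while the reporter is still climbing. That happens easily with this drug, since it needs about 190 minutes to reach half-maximal fluorescence, compared with about 20 for 40 µM CCCP. Had the exposure lasted one hour, or even three, I would be asking for another run. This one lasted eleven, comfortably beyond the 6–8 hours one would allow by extrapolation. The response is also sustained, so a late window should not miss it as it would miss a CCCP peak.

That leaves me with an ordinary analysis.

First, I will segment the mother cells, correct for image background, and extract mean fluorescence in every frame.

Second, I will average each lineage's unstressed frames to get its own baseline.

Third, I will plot the population mean and confirm that it is flat over the closing hour, as I would for any endpoint measurement.

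Fourth, I will calculate the requested number for every lineage: response = mean of the final six frames − baseline. Using six frames reduces measurement noise without mixing in the rising phase.

Fifth, I will flag dying cells and crowded channels, which can look spuriously bright, and compare the summary with and without them. I will list elongation rates too, because prolonged nucleotide depletion affects growth.

Sixth, I will process the DMSO and ΔrsbP lanes identically. Little or no increase in those lanes would support attributing the signal to the drug acting through the energy-stress pathway.

I can then send back the table and the distribution, labelled as the sustained response after ten to eleven hours of exposure. Neither the schedule nor the proposed calculation needs changing.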